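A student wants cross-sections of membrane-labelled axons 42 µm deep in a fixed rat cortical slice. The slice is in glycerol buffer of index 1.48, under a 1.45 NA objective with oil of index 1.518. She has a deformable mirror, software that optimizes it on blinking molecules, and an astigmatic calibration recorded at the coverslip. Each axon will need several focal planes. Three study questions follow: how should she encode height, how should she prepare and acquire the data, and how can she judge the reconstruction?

**1. How should she encode height?**

Most people would correct the aberrations and then add the coverslip astigmatism preset. At 42 µm she needs a larger amplitude. Spherical aberration grows with depth despite the near match in index, and its uncorrected higher orders suppress ellipticity. The coverslip curve interprets these rounder spots as lying close to focus, so z is compressed.

Measuring a new curve is not enough. Height uncertainty approximately equals the uncertainty in the width difference wx − wy divided by the curve's slope. A shallow curve gives poor precision however well it is known.

**2. How should she prepare and acquire the data?**

She first adopts the coverslip curve of wx − wy against z as her reference. Next she simulates point spread functions, ideally vectorially, with the mismatch path error

W = d[√(1.48² − 1.45²ρ²) − √(1.518² − 1.45²ρ²)],

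where d is depth and ρ runs from 0 at the pupil centre to 1 at its edge. She refocuses and subtracts only those modes the mirror corrects. Subtracting everything would erase the effect she needs to model.

She then adds trial astigmatism amplitudes, fits the spots with her localization program, and records which amplitude best recovers the reference at each depth. Another laboratory's values will not do, because optics, buffer and corrected modes all matter.

At the axon, she measures depth, pre-corrects spherical aberration, and optimizes on the blinking molecules. She adds the calculated amplitude and collects overlapping planes. Finally, she reads z from the matched curve, corrects drift and focal shift, and merges them.

**3. How can she judge the reconstruction?**

Beforehand, spots should elongate along perpendicular axes on either side of focus, and z should follow stage steps scaled for focal shift. Afterwards, shared features should align and axons should be hollow. Flat, separated layers suggest weak encoding. Passing these checks supports the reconstruction, but absolute diameters need independent validation.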